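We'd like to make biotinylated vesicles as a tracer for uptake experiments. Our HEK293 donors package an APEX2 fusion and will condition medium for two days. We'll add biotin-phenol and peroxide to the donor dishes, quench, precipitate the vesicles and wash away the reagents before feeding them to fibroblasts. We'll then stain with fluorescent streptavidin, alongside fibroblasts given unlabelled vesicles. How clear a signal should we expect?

The usual worry is the fibroblasts' own biotinylated proteins, but your unlabelled-vesicle control will account for those. I would look earlier, at the point where you try to mark freely floating particles in the whole volume of a culture. Under those conditions the attached cells can take a label well while the particles get none that you can detect. The probable explanation is that the particles are too dilute. Cells or medium might also destroy the reactive species, and these possibilities haven't been separated.

Your tracer would thus start out with little or no biotin, despite carrying the enzyme. I would expect staining close to the control, which would look like a failure of uptake even if the fibroblasts swallowed plenty.

The vesicles need their own labelling reaction, performed after pelleting. Harvest the donor medium with nothing added, remove cells and debris, concentrate about tenfold and precipitate with polymer. Incubate the undisturbed pellet in 500 µM biotin-phenol for 30 minutes, give it 1 mM H2O2 for one minute, then quench and wash thoroughly. Whether vesicles treated this way are taken up normally, or are bright enough to image, needs its own pilot. Before feeding any cells, lyse a portion and blot about 25 µg with streptavidin-HRP, looking for a smear clearly stronger than that from a pellet denied peroxide.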